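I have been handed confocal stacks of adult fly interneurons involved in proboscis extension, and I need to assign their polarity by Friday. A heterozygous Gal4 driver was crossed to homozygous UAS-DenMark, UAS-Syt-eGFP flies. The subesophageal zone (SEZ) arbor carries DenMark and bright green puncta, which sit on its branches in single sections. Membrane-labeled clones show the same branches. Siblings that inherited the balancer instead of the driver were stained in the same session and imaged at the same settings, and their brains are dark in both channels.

Green in the SEZ with this reporter makes me pause. One laboratory has described aberrant staining there with unrelated drivers, which suggests expression that needs no Gal4. In a stock that does this, a plain dendrite can look mixed in every brain, however sparse the driver. So I need to know what our reporter does by itself.

The balancer siblings tell me. Their reporter parent was homozygous, so they carry both markers without Gal4. They went through the same antibodies and microscope settings, and any GFP made independently of the driver should have shown up in them. Their SEZ is blank, so the concern does not apply to these stacks.

I can score them in the usual way. I will outline the DenMark territory, mark the green puncta on the branches section by section, and record where the two overlap in each brain. No new cross or second presynaptic marker is needed. My summary will say that the labeling indicates a mixed SEZ arbor, with both dendritic input and local output sites.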